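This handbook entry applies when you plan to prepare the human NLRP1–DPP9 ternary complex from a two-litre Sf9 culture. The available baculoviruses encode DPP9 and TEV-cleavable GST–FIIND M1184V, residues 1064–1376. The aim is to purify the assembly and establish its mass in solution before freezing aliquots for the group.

1. Also coexpress SUMO–UPA, with SUMO fused directly to residue 1213, because FIIND's self-cleavage supplies too little free UPA.
2. Purify by GST capture, TEV cleavage and gel filtration. Coelution proves no ternary assembly, since it also occurs without added UPA.
3. Reinject for SEC–MALS. A leading peak near 250 kDa fits the complex, whereas 200 kDa means bare DPP9 dimer.
4. Measure a small preparation lacking SUMO–UPA too, because results differ between labs. Keep SUMO–UPA unless that control gives the heavier species with confirmed composition.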